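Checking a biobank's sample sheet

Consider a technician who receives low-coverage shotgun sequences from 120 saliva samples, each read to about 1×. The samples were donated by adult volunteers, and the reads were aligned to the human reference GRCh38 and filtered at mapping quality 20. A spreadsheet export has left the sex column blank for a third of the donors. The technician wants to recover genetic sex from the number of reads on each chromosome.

Such counts arise because shotgun sequencing samples chromosomes roughly in proportion to their length and copy number. Some references distort that relationship: on sheep Oar_v4.0, females show only about three quarters of the expected X coverage, so cutoffs must follow the observed clusters. These reads, however, are human and mapped to GRCh38, so the standard rule applies.

Divide X reads per base by the corresponding value for each of the 22 autosomes. Average the ratios to obtain Rx, with interval Rx ± 1.96 × SD/√22. Assign XX to intervals entirely above 0.80 and XY to those entirely below 0.60, leaving others undetermined.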